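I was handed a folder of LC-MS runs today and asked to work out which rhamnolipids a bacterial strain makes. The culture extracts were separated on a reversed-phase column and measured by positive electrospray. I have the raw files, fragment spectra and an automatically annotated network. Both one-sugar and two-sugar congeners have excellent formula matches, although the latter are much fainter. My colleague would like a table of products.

A rushed table could list twice the real products, or keep only supposed heavy parents. Electrospray apparently attaches rhamnose besides stripping it, so even networked di-rhamnolipids might originate from mono-rhamnolipids.

I'll superimpose chromatograms for each pair separated by 146.0579 Da. A distinct, earlier di-rhamnolipid peak counts. A faint copy of the mono-rhamnolipid peak gets flagged as a likely artifact, and I'll tentatively keep the lighter compound. Addition is thinly documented and intensity proves little, so I need both standards to check retention and resolution, watching whether comparably concentrated mono-rhamnolipid alone yields the heavier ion.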